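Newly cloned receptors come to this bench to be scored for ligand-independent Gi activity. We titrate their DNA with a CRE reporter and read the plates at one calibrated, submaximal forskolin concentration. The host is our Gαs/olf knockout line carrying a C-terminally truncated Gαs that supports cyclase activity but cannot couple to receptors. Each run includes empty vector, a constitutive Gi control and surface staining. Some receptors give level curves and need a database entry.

Most people would simply compare each curve with empty vector, and here that is correct.

1. Check surface staining and suppression by the control, because a failed assay also looks level.
2. Divide by vector with matching DNA and treatment to account for background.
3. Keep the single forskolin concentration. Extra levels help when receptor-driven Gs could offset Gi, but receptors cannot engage this host's Gαs.
4. Enter level curves as "no detectable constitutive Gi activity," because no opposing Gs signal can be hiding it. Leave Gs marked as untested.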